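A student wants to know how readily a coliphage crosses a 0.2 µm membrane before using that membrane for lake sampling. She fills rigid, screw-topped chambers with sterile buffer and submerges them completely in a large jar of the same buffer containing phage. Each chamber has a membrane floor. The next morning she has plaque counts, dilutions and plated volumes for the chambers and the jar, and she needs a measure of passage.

Expected plaques equal concentration times plated volume times dilution, so titre = plaques / (mL plated × dilution fraction). Diffusion moves the inside concentration towards the outside one. Therefore R = chamber titre / jar titre approaches one as passage nears completion.

In loosely lidded wells perched on a reservoir, evaporation or drainage can distort recovery, which is why they require adhesive PCR film. These chambers are closed and underwater, with no surface to dry and no lower level to drain towards. She can use R directly, with no additional seal or volume correction.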